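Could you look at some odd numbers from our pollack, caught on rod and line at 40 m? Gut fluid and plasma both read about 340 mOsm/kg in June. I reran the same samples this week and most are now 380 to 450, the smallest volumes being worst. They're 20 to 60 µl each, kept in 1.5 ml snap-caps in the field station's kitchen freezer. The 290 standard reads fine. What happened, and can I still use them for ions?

They have almost certainly lost water in the freezer. Kitchen freezers often defrost automatically, and the repeated warming drives water out of a tiny sample, either onto the tube walls or past the snap-cap. That fits the smallest volumes being worst, and your standard clears the osmometer. Going from 340 to 450 takes a loss of about a quarter, just 5 µl from 20. The June readings are plausible for pollack, including gut fluid matching plasma, so keep those as your osmolalities.

First check whether the water is still in the tubes. Look for frost under the lids, then thaw a few closed, spin, vortex and spin again before reading. This also removes the gradients left by freezing. If they return to about 340, treat the rest likewise and carry on. Use the largest samples for this, as you have little to spare.

If they stay high, you can still get reasonable sodium, chloride and potassium values, because the salts stay behind. Multiply each result by that tube's June osmolality divided by its current one, so a tube going from 340 to 425 gets a factor of 0.80. Take the ion aliquot at the same thaw as the new reading and dilute it straight away. Check that corrected values no longer trend with sample volume, and report the correction. If they still do, drop the smallest samples or use ion ratios, which water loss alone doesn't change.

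Magnesium and sulphate are probably usable too, with more caution for gut magnesium. I wouldn't trust pH, bicarbonate or gut fluid calcium, since carbon dioxide escapes and carbonates precipitate. Those need fresh samples.

Next time, measure osmolality, pH and total carbon dioxide on the day. Store the rest in the smallest O-ring screw-cap tubes that fit, at minus 80 °C or in a manual-defrost freezer. Freeze a few equal volumes of standard alongside them to reveal any storage loss.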